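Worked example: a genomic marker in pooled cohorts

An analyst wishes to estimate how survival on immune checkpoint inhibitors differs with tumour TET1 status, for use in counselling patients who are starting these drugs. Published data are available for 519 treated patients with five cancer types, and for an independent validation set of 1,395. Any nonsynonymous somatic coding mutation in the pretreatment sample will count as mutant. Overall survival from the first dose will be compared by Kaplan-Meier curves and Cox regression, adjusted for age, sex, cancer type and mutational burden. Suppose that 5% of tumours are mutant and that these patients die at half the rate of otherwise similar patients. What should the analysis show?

The number begins with a pretreatment tumour sample. Mutation status is fixed before the survival clock starts, so patients need not survive on treatment to qualify as mutant. Counting every nonsynonymous change mixes damaging mutations with passengers, but the supposed halving applies to the group defined in just that way, so no further dilution follows.

Mutation calls then enter the survival comparison. Heavily mutated tumours are more likely to carry a TET1 mutation by chance, and often respond better to checkpoint inhibitors. This, together with the mix of cancer types, could appreciably shift the unadjusted Kaplan-Meier curves. The Cox model includes both factors, however, and leftover confounding would have to be strong to alter the reading of a twofold difference.

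Untreated patients are left out altogether, so TET1-mutant cancers might simply do better on any therapy. That could explain the entire association, and it would matter when choosing between treatments. Here, though, the patients being counselled are already starting these drugs, like those in the cohorts. Their outlook is the same whichever explanation holds.

Finally, precision depends on deaths in the small mutant groups, which contain about 26 and 70 patients. If, for illustration, 60% of other patients die during follow-up, about 37% of mutant patients will, giving roughly 10 and 26 deaths.

The analysis should therefore show an adjusted hazard ratio near 0.5 in both cohorts, with the mutant survival curve lying higher. Rough 95% intervals are 0.27 to 0.95 in the first cohort, which could miss significance by chance, and 0.34 to 0.75 in the validation set. Under proportional hazards, 50% survival at a given time corresponds to about 71% for otherwise similar mutant patients. This is a valid prognostic estimate for patients starting checkpoint inhibitors, although it does not measure how much benefit the drugs add.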